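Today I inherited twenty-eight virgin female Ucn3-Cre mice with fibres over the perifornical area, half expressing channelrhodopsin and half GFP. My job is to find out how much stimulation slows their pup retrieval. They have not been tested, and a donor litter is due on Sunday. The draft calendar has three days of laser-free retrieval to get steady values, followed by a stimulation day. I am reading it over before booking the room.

Those three days could erase my effect. Virgins learn parenting from each test, and just one laser-free first meeting may leave care that these neurons cannot override. I will keep pups away until testing, then run ON, OFF, ON in daily five-minute sessions, with the same order and light for GFP mice. I will test the group-by-session interaction, expecting controls to get faster and stimulated females to falter mainly on day three. The evidence for this ordering is slim, so I will check that controls really improve with practice.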